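Centrifuging blood is meant to provide clean plasma, for instance for measuring the lipid sphingosine 1-phosphate. Moderate spins remove platelets that inflate the reading. Longer, harder spins raise it slightly again, possibly because compressed red cells release their own supply.

More generally, a preparation step can pass its best setting, and repeating the measurement merely reproduces the resulting bias.

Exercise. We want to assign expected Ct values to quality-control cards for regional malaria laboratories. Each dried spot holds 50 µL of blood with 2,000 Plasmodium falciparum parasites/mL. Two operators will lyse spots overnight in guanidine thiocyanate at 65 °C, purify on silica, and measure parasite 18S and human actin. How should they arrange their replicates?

Solution. Replicates are useful only once the preparation is sound. Overnight lysis stands where the hardest spin stood, and the parasite Ct is the reference value at risk. The match has a limit, because a small plasma bias can be measured and converted, whereas no factor can correct a missing signal.

At this density, overnight lysis can make parasite DNA undetectable while human DNA recovery increases, by an unknown mechanism. The operators could condemn good cards as lacking parasites, reassured by consistent actin.

Fix lysis at one hour in 3 M guanidine thiocyanate buffer containing 16.7% isopropanol, with immediate binding, washing and elution. A reasonable starting design is then for each operator to extract three spots and a blank on each of several days, with duplicate reactions. Expect an 18S Ct near 29–30, but assign values from your own eluates. Print the lysis time with those values, and base acceptance on the parasite signal.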